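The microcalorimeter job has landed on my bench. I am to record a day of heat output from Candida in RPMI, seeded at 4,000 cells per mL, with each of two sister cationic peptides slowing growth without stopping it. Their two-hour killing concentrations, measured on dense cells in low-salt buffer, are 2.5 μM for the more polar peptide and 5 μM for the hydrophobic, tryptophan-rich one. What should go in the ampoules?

The tryptophans catch my eye, because they hint at salt tolerance. With so few cells and a whole day, that peptide might stop growth at just 5 μM, while its sister could need about thirty times its buffer value. Raising both tenfold risks a flat trace. I will titrate each under ampoule conditions and use a quarter to a half of whatever suppresses metabolism by 90%. Failing that, my guesses are 1.25 to 2.5 μM for the hydrophobic peptide and 20 to 38 μM for the polar one, checked on a parallel dilution plate.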